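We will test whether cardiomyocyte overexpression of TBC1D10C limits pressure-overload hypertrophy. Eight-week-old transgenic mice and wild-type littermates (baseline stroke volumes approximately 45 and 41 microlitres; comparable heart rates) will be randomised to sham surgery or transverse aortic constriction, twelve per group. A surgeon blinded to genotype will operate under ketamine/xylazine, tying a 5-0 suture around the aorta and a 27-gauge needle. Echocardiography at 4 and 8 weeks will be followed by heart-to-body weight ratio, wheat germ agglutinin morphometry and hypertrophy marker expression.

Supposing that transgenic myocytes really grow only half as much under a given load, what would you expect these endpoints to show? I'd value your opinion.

Tying against a 27-gauge needle leaves a fixed opening of about 0.4 mm, across which the pressure drop rises roughly with the square of flow. At similar heart rates, the transgenics' 10% larger stroke volume could therefore produce a gradient about 20% higher, perhaps 60 versus 50 mmHg. That works against protection, but half the growth response to 1.2 times the added load is still roughly 60% of wild-type growth. Erasing the benefit would take about double the added load.

I would therefore expect clearly blunted hypertrophy. As a rough illustration, if banding raises heart-to-body weight ratio by 50% over sham in wild types, it should rise by about 25–30% in transgenics. Echocardiography should show less wall thickening and lower ventricular mass at both time points, and wheat germ agglutinin staining should show smaller increases in myocyte area. Nppa, Nppb and Myh7 induction will probably be lower too, though more variable.

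The design is sound, and twelve per group gives a reasonable chance of detecting this as a genotype-by-surgery interaction.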